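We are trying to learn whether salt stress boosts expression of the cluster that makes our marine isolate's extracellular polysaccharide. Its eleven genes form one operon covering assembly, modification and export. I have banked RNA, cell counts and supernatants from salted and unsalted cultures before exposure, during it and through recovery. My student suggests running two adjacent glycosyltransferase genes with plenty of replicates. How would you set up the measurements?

Transcript levels within one operon can move in opposite directions under stress, even for neighbors with similar jobs. Extra replicates would sharpen your two estimates while leaving nine genes unknown.

Give all eleven their own qPCR assays, or sequence the RNA and count reads per gene. Estimate each gene's salted-to-unsalted ratio and confidence interval at each sampling time, without pooling genes. Lay those profiles against polysaccharide per cell from the same harvests. Say that salt induces the cluster only if the genes rise together. If they split, name which increased, decreased or showed no detectable shift.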